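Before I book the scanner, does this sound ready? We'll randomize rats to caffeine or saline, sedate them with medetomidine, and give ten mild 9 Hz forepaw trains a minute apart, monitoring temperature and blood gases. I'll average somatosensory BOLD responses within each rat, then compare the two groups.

With repeated trains, I ask whether the first could switch some animals into a persistent state, making each mean a blend of two populations. High-frequency stimulation of hippocampal pathways has that problem: about half of sessions show an extended first response, probably from afterdischarges, and respond differently thereafter, so they must be classified before averaging.

Such afterdischarges need intense, synchronous drive to a susceptible circuit. Your electrodes are in the paw, delivering mild input through normal sensory relays, so that trigger is missing.

Go ahead as written. Measure each response against its prestimulus baseline, take one average per rat, and compare the complete caffeine and saline groups.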